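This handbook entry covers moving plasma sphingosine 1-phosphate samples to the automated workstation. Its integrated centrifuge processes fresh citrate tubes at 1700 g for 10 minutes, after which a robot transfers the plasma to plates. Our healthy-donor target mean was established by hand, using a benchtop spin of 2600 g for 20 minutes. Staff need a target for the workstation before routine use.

1. Count platelets in plasma from both routes before freezing. Platelet-rich plasma carries much more S1P, and settings alone cannot establish removal, which differs between laboratories for unidentified reasons.
2. If many remain, add a re-spin of the separated plasma at 15,000 g for 10 minutes. This clears platelets without packing red cells.
3. Once counts are low, anticipate a slightly lower workstation target. Raising the target because the spin is gentler would overlook the small S1P increase that 2000 g or more for 20 minutes can cause. Leakage from deformed erythrocytes is a possible, unproven cause.
4. Send paired tubes from each donor through both finalized routes. Experience elsewhere is mixed, so the direction needs local confirmation.
5. Apply the same citrate correction to both sets, since a 10% dilution mismatch could mimic or conceal the shift.
6. Multiply the old target by exp(mean(ln(workstation/benchtop))) and record the confidence interval. Use paired concentrations, because correlation with apolipoprotein M barely responds to hard spinning.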